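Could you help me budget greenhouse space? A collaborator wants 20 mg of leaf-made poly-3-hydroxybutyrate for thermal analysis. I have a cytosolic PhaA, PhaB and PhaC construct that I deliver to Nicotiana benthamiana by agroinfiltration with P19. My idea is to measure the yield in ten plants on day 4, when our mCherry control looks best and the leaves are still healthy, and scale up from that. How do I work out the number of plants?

Base the budget on a later harvest. Cytosolic polymer forms slowly, and day 4 could show none despite bright mCherry, wrongly suggesting that your target is unreachable. Mark the infiltrated areas, re-infiltrate them with fresh cultures on day 5 and collect on day 13, treating pathway-free controls alike. Check that the yield exceeds those controls and your quantification limit. Then calculate plants needed as 20 mg divided by the product of yield in mg/g, infiltrated grams per plant and fractional recovery. Use that schedule for production too, since shorter ones need testing first.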